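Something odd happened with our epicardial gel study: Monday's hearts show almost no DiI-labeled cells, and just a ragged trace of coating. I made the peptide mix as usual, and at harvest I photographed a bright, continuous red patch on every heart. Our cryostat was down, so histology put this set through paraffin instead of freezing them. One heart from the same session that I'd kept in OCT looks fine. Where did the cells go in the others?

The cells were most likely still there at harvest, and paraffin processing removed their label. Ordinary DiI sits in membrane lipids, which the alcohols and xylene extract. Peptide gels also shrink and tear during dehydration, which explains the ragged coating. Your photographs and the good OCT heart both point to processing, although a red patch alone doesn't prove the cells were alive.

The quickest check is to look at H&E or DAPI on the paraffin sections for nuclei in the remnants and along the epicardium, using the OCT heart for comparison. If cells are there, you have mainly lost the dye. If the layer is missing, it may have come away during handling or sectioning. Look at the block face, and if coating remains, recut onto charged slides with a brief float and thorough drying.

The DiI can't be recovered, but you may still identify the donor cells. Use a human-specific antibody such as Ku80 for human cells, Y chromosome in situ hybridization for male cells in female hosts, or anti-GFP if they carry it. Keep antigen retrieval gentle so the coating stays on. Without such a marker, use these hearts for morphology and take retention data from frozen tissue. Don't score them as failed engraftment.

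Next time, fix in 4% paraformaldehyde overnight, sink in 30% sucrose and freeze in OCT. If the cryostat is down again, the blocks will keep at minus 80°C. Avoid acetone, methanol and detergents on DiI sections, and use an aqueous mountant. If paraffin is unavoidable, switch to fixable CM-DiI and test it on a processed cell pellet first.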